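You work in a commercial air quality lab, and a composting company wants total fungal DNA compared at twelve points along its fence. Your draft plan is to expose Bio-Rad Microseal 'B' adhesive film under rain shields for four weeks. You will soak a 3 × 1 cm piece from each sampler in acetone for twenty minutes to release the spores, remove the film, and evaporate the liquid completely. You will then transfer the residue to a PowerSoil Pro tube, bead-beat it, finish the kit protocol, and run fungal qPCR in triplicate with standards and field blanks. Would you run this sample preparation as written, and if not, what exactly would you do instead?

Releasing particles with a solvent makes most sense for a greased collection surface. The coating consists of small molecules that dissolve cleanly, the backing stays intact, and the spores can then be separated from the liquid that carries the grease away. It helps to check whether your film would behave the same way.

Its polyester backing should survive twenty minutes in acetone. The DNA should too, because it is insoluble in acetone, and qPCR does not need living spores. The coating, however, is a pressure-sensitive polymer adhesive, which may swell, partly dissolve or come away in lumps. Spores in adhesive that stays attached are discarded with the film. Any adhesive that comes off remains in your tube, since evaporation removes only the acetone. You therefore risk drying the spores into a gum that transfers badly and cushions them against the beads.

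Your controls would not reveal that loss. Standards test amplification, blanks test contamination, and triplicates share one extract. All could look excellent while uneven recovery created differences along the fence.

Now consider whether the spores need releasing at all. A 3 × 1 cm piece fits in a bead tube once cut up, and its spores sit on the surface, where buffer and beads can reach them. Some beads will stick, and strips could cling together, but you avoid both embedding the spores and transferring a residue. Humic material from compost dust is a lesser worry, because the kit is designed to remove it.

I would omit the acetone and evaporation. Cut each piece into small strips with clean scissors, place them directly in the PowerSoil Pro tube with CD1, keeping sticky faces apart, then bead-beat and continue as planned. Include a few film pieces spiked with known spore numbers to measure recovery. The gum is a risk I cannot confirm for this adhesive, but I am fairly confident direct extraction is more reliable.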